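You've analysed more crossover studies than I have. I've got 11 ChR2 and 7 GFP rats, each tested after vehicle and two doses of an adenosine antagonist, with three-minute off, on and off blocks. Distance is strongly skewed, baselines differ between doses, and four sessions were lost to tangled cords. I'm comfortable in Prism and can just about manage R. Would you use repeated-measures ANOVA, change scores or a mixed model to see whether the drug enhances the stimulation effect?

I'd use a mixed model on log distance. It keeps the rats with missing sessions, which repeated-measures ANOVA drops, and handles the skew, while raw change scores remain sensitive to baseline.

In R, load lmerTest and use one row per block, with dose, block and test day as factors:

`lmer(log(distance) ~ virus*dose*block + day + (1|rat) + (1|rat:day) + (1|rat:block), data = d)`

The last term lets rats differ in their light response; drop it if its variance is zero. If you have zero distances, consider a square root instead, and check the residuals either way.

Your question is one planned contrast per dose in emmeans: on versus the first off block, drug versus vehicle, ChR2 versus GFP. Apply Holm correction to the two and report ratios with confidence intervals. Treat the final off block as recovery, since stimulation can carry over.

The log scale tests proportional enhancement, so if the antagonist raises baseline, the same added distance looks like a smaller effect. Plot each rat's raw distances too, and say whether the absolute changes agree. Check whether the tangles happened in the most active sessions, as losing those could hide an enhancement.

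If you'd rather stay in Prism, calculate log(on/first off) per session and run its mixed-effects analysis, testing virus by dose. That is a defensible, simpler version.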